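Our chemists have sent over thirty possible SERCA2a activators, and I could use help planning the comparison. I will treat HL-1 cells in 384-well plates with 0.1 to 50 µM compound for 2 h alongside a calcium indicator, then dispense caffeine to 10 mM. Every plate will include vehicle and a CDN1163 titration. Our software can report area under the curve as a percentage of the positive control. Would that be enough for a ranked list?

That list could reward compounds that hinder calcium removal and bury good activators. Area grows whenever the signal lingers, and your positive control is likely to linger. With increasing CDN1163, half-decay can climb from a few seconds to most of a minute, although other activators raise the peak with little slowing. Even its peak may be inflated, so it makes a poor 100% mark. Here is what I would do.

1. Try the highest CDN1163 concentration first, reading for two to three minutes to choose your window. This also checks the effect in your hands, which matters because it is not established across dyes and incubation times.
2. Acquire a 10 s baseline and keep readings no more than 2 s apart. Do not wash out the caffeine, or SERCA will contribute to recovery.
3. Subtract baseline from peak to get ΔF, and report 100 × ΔF / mean ΔF of that plate's vehicle wells. Around 150% can be worthwhile. Let the CDN1163 amplitude curve serve only as evidence of a responsive plate.
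4. Extract half-decay for all wells, counting from the peak until the signal reaches baseline + ΔF/2. If the recording ends first, give a lower bound.
5. Graph amplitude and half-decay against dose. Taller peaks with normal recovery support increased loading, while marked slowing makes a dose confounded. Double the vehicle value is a sensible, unvalidated threshold to tune against replicate variability.
6. Order compounds by maximal amplitude and EC₅₀ using the unconfounded doses. List bell-shaped responses separately, and omit EC₅₀ wherever there is no plateau.
7. Take the leaders into an NADH-coupled ATPase assay with cardiac microsomes, ideally with and without thapsigargin. Fuller stores alone do not prove pump activation, and potencies may shift considerably.

Describe any long tails as slowed clearance. The Na⁺/Ca²⁺ exchanger does most of the removal during caffeine exposure, but claiming that it is inhibited requires a direct measurement.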